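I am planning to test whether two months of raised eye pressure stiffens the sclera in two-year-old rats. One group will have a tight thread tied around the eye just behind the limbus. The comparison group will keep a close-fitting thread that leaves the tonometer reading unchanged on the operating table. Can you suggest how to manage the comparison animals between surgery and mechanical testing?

Keep measuring their pressure, and fit their threads more loosely. In young Long Evans rats, roughly half of eyes with a close-fitting suture go from normal pressure at surgery to sustained hypertension within three to five weeks. That would expose your comparison scleras to the very load you are studying. The response in aged rats is unsettled, so treat yours as susceptible. Even slack threads leave some eyes hypertensive. Tie with visible space above the conjunctiva, record awake pressures weekly for both months, and use only comparison eyes that meet a preset limit, such as 80% or more of readings under 20 mmHg.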